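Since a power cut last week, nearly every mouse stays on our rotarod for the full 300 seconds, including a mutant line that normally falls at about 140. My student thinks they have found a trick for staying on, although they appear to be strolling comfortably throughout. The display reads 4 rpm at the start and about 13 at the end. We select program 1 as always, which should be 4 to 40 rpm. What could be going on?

The power cut has most likely reset program 1 to a slower ramp. Your mice are strolling because 13 rpm is easy. On the proper ramp, your mutants fall at about 21 rpm, which they now never reach.

1. Open program 1 and check the start speed, top speed and ramp time. Re-enter 4 to 40 rpm over 300 seconds, or 7.2 rpm per minute if it asks for acceleration. A ramp time of 20 minutes would give exactly the 13 rpm you see at 300 seconds.
2. Run it empty. The display should read 22 rpm at 150 seconds and 40 at 300. Also mark the end of the drum and count turns at a fixed speed to verify the display.
3. Unplug it, restart and check again. If the settings vanish, the memory backup battery, if fitted, probably needs replacing, and you can enter them each session meanwhile. If correct settings still give the wrong speed, have the controller serviced.

Exclude the runs since the power cut and retest after a few days' rest, noting that those mice have had extra practice. An empty run each testing morning will catch any recurrence.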